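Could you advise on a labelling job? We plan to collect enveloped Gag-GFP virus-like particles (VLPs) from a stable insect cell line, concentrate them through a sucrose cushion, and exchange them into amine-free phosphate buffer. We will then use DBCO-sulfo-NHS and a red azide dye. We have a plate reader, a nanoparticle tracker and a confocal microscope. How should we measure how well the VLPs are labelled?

People usually worry about buffer consuming the NHS ester, but yours is free of amines. Think instead about using an indiscriminate reaction on a mixture. Any overall readout will include the bystanders, and make the target's share look too large. Enzymologists face this with Sirt4: certain peptides trigger cofactor breakdown without being converted, so cofactor use exaggerates product, and a peptide-free blank misses the excess.

Your bystanders are extracellular vesicles collected by the cushion. A linker-free blank would omit their labelling too, so the plate reader could declare success on dye that the VLPs never received.

A shared parent cell doesn't guarantee similar reactivity. In HEK293 preparations, vesicles can hold almost the entire label, with only around 5% of VLPs detectably positive, probably because their membrane proteins differ. For insect cells that is only a suspicion, so test it.

Make the confocal your main measurement. Divide double-positive particles by all GFP-positive particles, and compare their red brightness with that of red-only spots. Alongside, use the tracker to find f, the fraction of particles lacking GFP. Measure blank-corrected dyes per particle for your mixture, M, and for vesicles from identically grown Gag-free cells, E, labelled at the same vesicle concentration. If E is close to M/f, vesicles could account for everything. Should the images agree, try genetic display for labelling the VLPs.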